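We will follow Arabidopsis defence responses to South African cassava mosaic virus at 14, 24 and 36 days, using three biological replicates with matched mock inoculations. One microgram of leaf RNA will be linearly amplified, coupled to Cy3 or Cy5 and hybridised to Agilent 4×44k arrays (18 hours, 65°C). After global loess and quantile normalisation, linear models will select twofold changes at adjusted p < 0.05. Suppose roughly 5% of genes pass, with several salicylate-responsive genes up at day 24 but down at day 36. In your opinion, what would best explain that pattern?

The informative detail is that the same genes change direction relative to their matched mocks. Amplification, two-colour labelling and global normalisation can all distort expression ratios, so it is worth asking whether any of them could produce that reversal.

Linear amplification favours some transcripts over others, but a given transcript is favoured similarly in infected and mock RNA, so the bias largely cancels. The same holds for differences in probe hybridisation. Loess removes intensity-dependent dye bias, and any remaining gene-specific dye preference should push the same way at both dates under a consistent labelling scheme. Global normalisation would mislead if a large share of the transcriptome moved in one direction, but with roughly 5% of genes passing, there is little reason to suspect that. Turning a twofold rise into a twofold fall requires at least a fourfold swing in the ratio, reproduced across three biological replicates and shared by functionally related genes. Processing is an unlikely source of such a pattern, and I would read it as biological.

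The best explanation is a transient salicylate defence response that is later damped as infection becomes established. Around day 24, systemic spread and viral accumulation would activate salicylate signalling and its downstream genes. The virus can persist in Arabidopsis despite this response, and by day 36, sustained viral interference with host defence would lower those transcripts. Geminiviruses encode proteins that counter host defences, making this plausible, and the plant's own negative feedback or antagonism from jasmonate signalling could contribute.

Because each date has its own mock, the late decrease means that infected leaves express these genes less than uninfected leaves of the same age. The result therefore supports early activation followed by late repression of the salicylate response, although the expression pattern alone does not identify which viral or host factor is responsible.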